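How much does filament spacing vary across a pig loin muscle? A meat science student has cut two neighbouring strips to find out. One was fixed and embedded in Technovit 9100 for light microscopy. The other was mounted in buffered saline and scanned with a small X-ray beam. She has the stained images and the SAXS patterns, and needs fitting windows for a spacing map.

Myofilaments pack hexagonally, so their (1,0) planes, separated by d, scatter at q = 2π/d, and the (1,1) peak lies √3 times further out. A native spacing near 37 nm gives roughly 0.17 and 0.30 nm⁻¹. Processing into Technovit 9100 can shrink d to about 0.7 of that value, multiplying q by about 1.4, and can remove collagen peaks altogether. Here the resin touched only the microscopy strip, so native windows apply. Fit two Gaussians plus background to each equatorial profile, and convert the first centre to d without any rescaling.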